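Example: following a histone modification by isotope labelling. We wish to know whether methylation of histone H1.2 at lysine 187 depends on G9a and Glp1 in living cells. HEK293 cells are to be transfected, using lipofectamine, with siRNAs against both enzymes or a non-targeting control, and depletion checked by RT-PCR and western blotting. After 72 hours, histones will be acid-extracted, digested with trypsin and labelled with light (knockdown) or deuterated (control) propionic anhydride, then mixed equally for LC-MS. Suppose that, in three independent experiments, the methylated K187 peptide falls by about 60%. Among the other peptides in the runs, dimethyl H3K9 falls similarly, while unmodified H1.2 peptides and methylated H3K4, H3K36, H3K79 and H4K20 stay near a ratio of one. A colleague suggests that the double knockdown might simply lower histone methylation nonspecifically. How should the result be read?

Your colleague's suggestion makes a testable prediction. If the knockdown lowered methylation generally, for example by depleting S-adenosylmethionine or making the cells sick, other methyl marks should fall too. Marks differ in turnover, so one stable site would be weak reassurance. Here, though, H3K4, H3K36, H3K79 and H4K20 all hold steady in the same runs, and they are written by different enzymes and span a range of turnover rates. A general effect big enough to remove 60% of K187 methylation would hardly spare all four. The fall in dimethyl H3K9 is the expected positive control, because it is the established product of G9a and Glp1.

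Less H1.2 in the knockdown sample, or unequal mixing, could also lower the methylated peptide. That would require a comparable fall in the unmodified H1.2 peptides, and their ratios near one rule it out.

You should read the result as showing that H1.2 K187 methylation depends substantially and selectively on G9a and/or Glp1 in these cells. The remaining 40% is compatible with incomplete depletion and persistence of previously methylated histone, so it need not imply another enzyme. The experiment doesn't separate the two enzymes' contributions or by itself prove direct transfer to K187, but it answers your dependence question, and nonspecific loss of methylation does not fit the data.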